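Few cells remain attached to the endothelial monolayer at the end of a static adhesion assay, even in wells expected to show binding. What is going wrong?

Most likely the washes are stripping off bound cells, but first check that the monolayer survived. If it has gaps, coat the surface with fibronectin and use freshly confluent, low-passage endothelium.

If it is intact, compare a well before and after each rinse. Try two or three gentle rinses down the wall with warm medium containing calcium and magnesium, without vacuum aspiration or letting wells dry.

Next, suspect weak activation. Try fresh TNF at 10 ng/mL for 4 to 6 hours for E-selectin, or overnight for ICAM-1 and VCAM-1, and confirm by staining.

Finally, run a known binder, such as THP-1, for 30 to 60 minutes at 37°C. If it sticks and yours don't, check their viability and avoid trypsin, which can damage adhesion proteins.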